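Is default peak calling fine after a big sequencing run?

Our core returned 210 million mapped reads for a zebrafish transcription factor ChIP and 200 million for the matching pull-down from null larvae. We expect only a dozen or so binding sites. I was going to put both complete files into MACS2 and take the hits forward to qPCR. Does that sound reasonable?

Deep sequencing of a factor with few sites produces mostly background reads, and MACS2 scales the two libraries to a common depth. When the ChIP outnumbers its control about tenfold or more, real peaks can disappear, and you would call control-sized random subsets, then check relaxed calls by irreproducible discovery rate. Your control has 200 million reads against 210 million, so that imbalance is absent. Go ahead with both complete files at q = 0.05, look over the tracks, and include null larvae in your ChIP-qPCR.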